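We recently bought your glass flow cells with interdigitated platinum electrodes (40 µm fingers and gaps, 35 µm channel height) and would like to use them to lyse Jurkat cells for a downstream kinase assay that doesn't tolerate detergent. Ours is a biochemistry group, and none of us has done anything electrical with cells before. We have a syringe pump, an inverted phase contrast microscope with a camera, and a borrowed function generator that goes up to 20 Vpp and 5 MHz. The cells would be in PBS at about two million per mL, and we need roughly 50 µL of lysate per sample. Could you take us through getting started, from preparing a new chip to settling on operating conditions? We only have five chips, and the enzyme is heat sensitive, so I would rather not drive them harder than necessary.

I would start at 500 kHz and find the lowest voltage that releases your kinase, since heating in PBS rises with voltage squared. Treat these settings as starting points.

1. Inspect one chip and reserve it for optimisation. Flush with 70% ethanol, water and PBS, then block with 0.1% BSA for 30 minutes, if your assay allows, and rinse. Exclude bubbles.
2. Keep cells cold, with compatible protease and phosphatase inhibitors. Resuspend just before loading.
3. Connect one comb to signal and the other to ground. Select a sine wave with zero offset, because DC damages electrodes. Borrow an oscilloscope, as the chip's voltage can differ considerably from the display.
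4. Flow at 5 µL/min and increase from 6 Vpp in 2 V steps. Keep pumping while you watch, because the field can push stationary cells onto the finger centres, where it is weak, leading you to overestimate the voltage needed. Let the channel flush several times per step, then compare outlet with inlet. Lysing cells lose their bright halo and fade. Switch off if bubbles form or electrodes darken.
5. Collect on ice at promising settings, discarding the tubing volume first. Check trypan blue uptake, spin, and assay the supernatant against unpowered and freeze-thaw controls.
6. Choose the lowest voltage giving near-maximal activity, and recheck it if you change the flow, since faster flow generally needs more. Each sample takes about ten minutes. Afterwards, flush with PBS, then water.

If lysis is poor, halve the flow, then try 200 kHz. To check for heat damage, run clarified freeze-thaw lysate through with power on and off. If activity drops, cool the chip on a chilled metal block or replace most of the salt with isotonic sucrose.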